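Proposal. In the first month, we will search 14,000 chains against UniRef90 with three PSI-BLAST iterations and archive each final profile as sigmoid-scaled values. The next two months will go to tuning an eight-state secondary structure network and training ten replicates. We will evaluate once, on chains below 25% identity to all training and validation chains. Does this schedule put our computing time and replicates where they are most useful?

Review. Leakage from close homologs is the usual objection, but your identity cutoff deals with that. My concern is that the schedule fixes a representation before anything tests it, using settings whose strength is discovering remote family members. A procedure that gathers relatives well need not portray the original sequence well, probably because the later arrivals differ from it in detail.

For you, that detail is the local structure being predicted. Any loss would be shared by all ten replicates, which could agree closely on a needlessly low accuracy. Since only the final profile is archived, recovering the earlier ones would mean repeating much of the first month's work.

Those earlier profiles can be the better inputs. Combining rounds 1 and 2 can gain somewhat under two points over round 3, and raw log-odds may have a slight edge over the sigmoid. The record across labs is uneven, so please move some replicates into an opening pilot. On a subset, save every round with `-save_each_pssm -save_pssm_after_last_round`. Compare each round alone with the stack of the first two, and then raw with sigmoid scores, using several seeds and bootstrapping over validation chains. If the stack holds up, schedule only two iterations for the remaining chains, archive both raw 20-column blocks, and begin tuning on those together with the one-hot sequence.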